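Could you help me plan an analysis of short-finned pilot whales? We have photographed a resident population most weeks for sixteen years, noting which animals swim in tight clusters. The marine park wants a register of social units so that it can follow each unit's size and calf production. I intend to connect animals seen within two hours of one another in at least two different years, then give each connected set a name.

Use those sets as a draft. Over sixteen years, connections can only pile up, so two units that slowly joined would be registered as one large unit throughout, possibly concealing a decline in either. Searching for one animal holding a set together would miss this, since whole groups make many connections.

1. Within each set, build a network for every well-covered year. Weight pairs by 2x/(a+b), with x the days they shared a cluster and a and b their respective days identified.

2. Run eigenvector-based modularity. A score over about 0.3 points to real subgroups. Flag animals with absolute eigenvector values under 0.1 as doubtful.

3. Before naming anything, chart how many days those subgroups spent together and apart annually. Register them separately, with a merger date, if they progressed from living apart to being nearly always together. If contact rises and falls, register one unit and note its subgroups.

4. Calculate size and calving both ways, because no tested boundary divides these patterns.

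This advice rests on very few sperm whale cases, so let your own charts show whether it matters here. Mark thinly covered years as unresolved.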